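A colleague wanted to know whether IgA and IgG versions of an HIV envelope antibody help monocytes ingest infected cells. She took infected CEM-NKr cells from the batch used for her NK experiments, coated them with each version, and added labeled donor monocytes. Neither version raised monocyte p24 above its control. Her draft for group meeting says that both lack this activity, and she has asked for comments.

Reusing targets from a killing assay is common practice, but it assumes that a cell which can be killed can also be swallowed. Engulfment requires the monocyte to surround its target, and CEM-NKr is the larger of the two cells. Active and inactive antibodies may therefore look identical, and the draft's conclusion should wait.

The essential change is to repeat the work with primary CD4+ T cells, which are smaller than monocytes.

1. She should purify them from blood by negative selection and stimulate them with phytohemagglutinin for 48 hours. They are ready three to four days after infection, with 10–40% of viable cells expressing p24.
2. Each well should receive 30,000 targets and antibody at 0.05–1 µg/mL for 30 minutes at 37°C. The controls are irrelevant IgA, irrelevant IgG and medium alone.
3. She should then add 90,000 dye-labeled monocytes for three hours, as specific uptake can take two hours to emerge.
4. The cells should be washed, stained for surface CD3, fixed, permeabilized and stained for p24, in that order.
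5. The medium-only wells define the p24 gate. For each version, specific phagocytosis is the percentage of dye-positive monocytes within that gate minus the corresponding percentage for its irrelevant control.

Monocytes scored as positive should be free of surface CD3, and microscopy can establish whether they contain whole cells. The IgA arm also depends on CD89, so she should confirm its expression. A small titration and time course will establish her final conditions.

The evidence against the line is limited, results differ among laboratories, and size has not been isolated as the cause. She should therefore test both targets with the same donor's monocytes. Until then, the slide should say only that no uptake was detected with CEM-NKr targets.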